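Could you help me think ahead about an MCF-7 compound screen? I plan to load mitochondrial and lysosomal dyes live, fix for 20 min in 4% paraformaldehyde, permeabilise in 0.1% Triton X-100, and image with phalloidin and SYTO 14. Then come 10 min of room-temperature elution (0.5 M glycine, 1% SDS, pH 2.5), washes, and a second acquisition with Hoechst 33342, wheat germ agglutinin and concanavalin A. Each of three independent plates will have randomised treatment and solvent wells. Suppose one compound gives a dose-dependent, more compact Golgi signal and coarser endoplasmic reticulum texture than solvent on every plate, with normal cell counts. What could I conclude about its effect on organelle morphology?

Follow one cell through your protocol. It responds to the compound, takes up the live dyes, and then meets paraformaldehyde, which stops trafficking within minutes and crosslinks its proteins. Triton removes much of its lipid. By the first imaging session and the wait for elution, it is a fixed scaffold that cannot mount a stress response or rearrange its Golgi.

Could acidic SDS then distort that scaffold? It will remove more lipid and some loosely held protein, but ten minutes at room temperature should reverse few crosslinks. Both lectins recognise glycans, many on anchored glycoproteins, and these tolerate brief, mild acid. Solvent cells get the same treatment, so an artefact would need to reshape treated cells selectively and in step with dose. That is much less likely than a difference already present at fixation.

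Wheat germ agglutinin also labels the cell surface and nuclear pores, but a distinct juxtanuclear Golgi signal is usually separable from these.

You could reasonably conclude that the compound reproducibly and dose-dependently alters Golgi and endoplasmic reticulum morphology in MCF-7 cells, as reported by these stains, without overt cell loss. Whether it acts directly on those organelles or through, say, the cytoskeleton remains a follow-up question.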